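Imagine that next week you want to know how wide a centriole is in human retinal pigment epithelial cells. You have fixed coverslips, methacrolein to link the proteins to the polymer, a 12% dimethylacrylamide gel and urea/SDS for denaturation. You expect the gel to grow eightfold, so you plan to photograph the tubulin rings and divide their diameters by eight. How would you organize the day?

Organize it around a stopwatch. You'll be tempted to leave the methacrolein on over lunch, just to be safe. But in at least one sort of cultured human cell, with these reagents, three hours gives you a fivefold centriole inside an eightfold gel. Divide by eight and your answer is far too small. Even twenty minutes loses you about 15% against the best timing. It might be overfixation or extra local crosslinking, but nobody has settled that.

So make anchoring its own step: 0.1% methacrolein, 37 °C, seven to ten minutes. That recovers most of the size.

You'll still be about a tenth under with urea/SDS. To get the rest, denature instead for ninety minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.

Now test your ruler. Find twenty or so centrioles pointing straight at you, measure the distal acetylated-tubulin ring and divide by your measured gel factor. When you get close to 193 nm, go ahead and collect your widths.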